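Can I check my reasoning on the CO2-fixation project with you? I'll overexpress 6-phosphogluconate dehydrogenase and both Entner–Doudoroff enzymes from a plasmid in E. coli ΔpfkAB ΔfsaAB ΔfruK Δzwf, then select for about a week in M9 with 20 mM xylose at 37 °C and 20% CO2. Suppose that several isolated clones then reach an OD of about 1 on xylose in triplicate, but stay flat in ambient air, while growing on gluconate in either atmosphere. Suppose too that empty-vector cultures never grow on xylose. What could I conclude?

Your selection works because ordinary pentose metabolism turns three xyloses into two fructose 6-phosphates and one triose, and the deletions strand the hexose. Carboxylating ribulose 5-phosphate and cleaving the product bypasses that dead end.

The leak I'd consider is dephosphorylation and secretion of the surplus as glucose. That would leave about 7 mM triose from 20 mM xylose, enough for an OD of very roughly 0.5, so yield alone is a weak argument against it. Your controls are much stronger. Dumping sugar needs neither the plasmid nor high CO2, so it should permit growth in air and be available to empty-vector cultures. It would have to acquire both dependencies in several clones to explain your result, which is unlikely.

High CO2 might instead simply help native carboxylation, but growth on gluconate in air shows that those needs are already met. Gluconate enters just beyond the proposed carboxylation, which locates the requirement neatly. The amounts fit too: 20% CO2 gives roughly 5 mM dissolved CO2, against about 10 µM in air, a 500-fold push on an unfavourable reaction.

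You can reasonably conclude that these clones grow on xylose through reductive carboxylation by 6-phosphogluconate dehydrogenase followed by Entner–Doudoroff cleavage. This is CO2 assimilation alongside xylose, which still provides the energy and most of the carbon. A week's selection may have enriched helpful mutations, so sequence the clones before claiming that the plasmid alone suffices. Labelling with 13CO2 would directly confirm the route.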